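How long must you wait before saying that a compound does nothing? In thick, cool slices of spinal cord, the blocker ZD7288 can take well over an hour to shut off its target current, probably in part because it seeps in slowly. Borrow a short exposure from thin, warm slices, and susceptible neurons look resistant.

Toxicologists meet something similar with oestradiol. Treat human lymphoblastoid cells for the standard day, and you may find no chromosome damage, even at toxic doses. Treat for two and it appears, possibly because arrested cells need time to divide. In each case, a borrowed timetable turns a delayed effect into an absent one.

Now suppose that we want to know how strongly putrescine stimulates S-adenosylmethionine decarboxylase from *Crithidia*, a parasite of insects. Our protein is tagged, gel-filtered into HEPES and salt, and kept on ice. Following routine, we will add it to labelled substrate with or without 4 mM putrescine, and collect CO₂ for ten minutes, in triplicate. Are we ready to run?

Notice that those ten minutes were chosen for measuring a rate, yet they also set the exposure, and a short exposure hides a slow effect. Putrescine stands where the blocker and the hormone stood, and we could wrongly call our enzyme insensitive. There is no tissue to penetrate here and no cell cycle, so only the timing carries over. But the related *Trypanosoma brucei* enzyme appears to activate slowly even in millimolar putrescine. It is given two hours at 37°C before substrate, in both arms, reportedly with no change in basal activity.

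For *Crithidia* that is grounds for suspicion, and a time course should settle it. Preincubate with and without putrescine at assay temperature for 0, 30, 60, 120 and 180 minutes, then start short assays with prewarmed substrate. If activation is immediate, keep the routine. If the stimulated rate climbs, preincubate both arms until it levels off, shortening the wait if basal activity decays.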